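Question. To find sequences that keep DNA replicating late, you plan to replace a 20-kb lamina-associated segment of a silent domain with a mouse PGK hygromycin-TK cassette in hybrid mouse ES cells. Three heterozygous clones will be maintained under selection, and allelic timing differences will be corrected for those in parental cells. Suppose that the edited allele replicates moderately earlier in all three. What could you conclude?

Model answer. Natural differences between homologs would be most people's objection, but the parental correction deals with them. The remaining difficulty is that a replacement adds something as well as taking something away. Whenever the added part is active, its effects can pass for the consequences of the loss.

Here the addition is mouse PGK driving a short marker, which can be enough to advance a silent, late locus. Transcriptional elongation is the likely reason. All three clones carry it, so their agreement cannot show that the missing segment enforces late replication. One could conclude only that the replacement as a whole advances timing.

To assign the effect to the segment, excise the marker before measuring. If it must stay, use human PGK, verified by sequence, which unlike the mouse promoter has a good record of leaving timing undisturbed. This holds for short transcripts, so keep the marker near 2 kb, terminated and directed away from long genes. Also insert that cassette at the same position without deleting anything. Credit the segment only if this control stays late while the deletion allele advances.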